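Paired sucrose pulses are meant to reveal how quickly a neuron restocks its vesicles: the larger the second current relative to the first, the fuller the recovery. However, sucrose can increase electrical resistance at the recording pipette. The second current then reads small, and restocking seems slow.

Fluorescent reporters are meant to reveal promoter activity. Yet in yeast, mating pheromone can increase reporter per cell regardless of promoter, through an unknown mechanism. To recognise this false induction, one gives pheromone to a strain whose promoter shouldn't respond.

In both cases, the stimulus has a second route to the reading, which bypasses the process under study.

**Exercise**

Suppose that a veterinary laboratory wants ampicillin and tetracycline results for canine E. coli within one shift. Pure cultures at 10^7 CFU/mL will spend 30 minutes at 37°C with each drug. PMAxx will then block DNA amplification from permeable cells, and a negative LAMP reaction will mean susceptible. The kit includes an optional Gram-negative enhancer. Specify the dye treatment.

**Solution**

Dye entry stands between survival and signal, as the pipette stands between neuron and trace. An antibiotic that eases entry into survivors will produce false susceptibility. One that stops cells without opening them will produce false resistance.

Analogy can't tell us which drug does which. Limited evidence shows that ampicillin with enhancer can silence resistant cells, perhaps through wall stress, whereas tetracycline-susceptible cells keep amplifying unless enhancer is added. Live and heat-killed controls miss both errors. As in yeast, we need a treated control that shouldn't respond, although here it guides the choice of stain and supplies no correction factor.

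Expose known resistant and susceptible strains to 16 µg/mL ampicillin, 8 µg/mL tetracycline or no drug. Compare no dye, 25 µM PMAxx, and dye with 1× enhancer. For each drug, retain the condition that preserves the resistant signal and abolishes the susceptible one, expecting enhancer for tetracycline only. Run both exposed strains every time, and report "indeterminate" if either fails.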